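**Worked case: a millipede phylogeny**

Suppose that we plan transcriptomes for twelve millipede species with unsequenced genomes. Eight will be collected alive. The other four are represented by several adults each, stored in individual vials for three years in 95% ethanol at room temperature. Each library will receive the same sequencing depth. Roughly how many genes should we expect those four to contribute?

Mixing of species during storage is unlikely, since each animal has its own vial. The forecast depends instead on how much signal endures a damaging treatment, and guesses run low when only small pieces must persist. Biochemists meet this with a protein complex that grips spliced RNA through a detergent wash expected to dislodge it. Here, overlapping RNA fragments might suffice, so predicting a few dozen genes could wrongly exclude four species.

Spiders stored this way can yield thousands of shared genes, probably because dehydration protects RNA. Suspect the same of millipedes, but test it. Keep vouchers, grind a few whole animals over liquid nitrogen, and extract each with 900 µl of TRIzol and 8 µl of glycogen, scaled to body size. Sequence amplified cDNA, and check whether recovery of conserved benchmark genes approaches 90% before seeking replacements.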